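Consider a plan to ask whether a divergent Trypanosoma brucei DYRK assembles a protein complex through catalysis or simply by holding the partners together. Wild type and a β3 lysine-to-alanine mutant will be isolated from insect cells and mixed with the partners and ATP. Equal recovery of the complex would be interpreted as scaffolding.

That inference requires negligible catalysis. Yet one such DYRK's lysine mutant phosphorylates a generic substrate at about half the normal rate, despite its knockout-like dominance in parasites, so activity must be measured.

In the linear range, signal equals background plus enzyme amount times activity. A mock purification supplies the background, B. Matching amounts by blot cancels the enzyme term, so at the planned ATP concentration, mutant signal M and wild-type signal W give relative activity (M − B)/(W − B).

Test assembly with a well-expressed mutant whose ratio approaches zero while W greatly exceeds B.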